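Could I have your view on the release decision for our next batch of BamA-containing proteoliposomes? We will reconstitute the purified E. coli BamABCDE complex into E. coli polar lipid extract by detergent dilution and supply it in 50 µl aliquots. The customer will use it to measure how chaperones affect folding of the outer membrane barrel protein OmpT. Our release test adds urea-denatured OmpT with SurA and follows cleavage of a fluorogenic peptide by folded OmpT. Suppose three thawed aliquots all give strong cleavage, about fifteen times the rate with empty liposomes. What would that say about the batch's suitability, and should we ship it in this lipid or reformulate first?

Start with what has to happen before the peptide lights up. OmpT in urea is inactive, and it becomes a protease only after folding into a membrane barrel. Each folded molecule then cuts many peptides, so the cleavage rate reflects how much active OmpT has accumulated. Folding is the slow step, which is what makes this a useful test of BAM.

Next, ask how much could happen without BAM. The empty liposomes account for spontaneous folding and background peptide breakdown together. A fifteenfold difference puts these at about 7% of the signal, leaving about 93% dependent on the added complex. Running out of peptide would shrink that difference, so it cannot explain a falsely good result. Protease carried through purification is conceivable, but it is an unlikely source of such strong activity from a purified complex.

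You might wonder whether another lipid would work better. E. coli polar extract is rich in phosphatidylethanolamine, which hinders unassisted barrel insertion. Thin, short-chain phosphatidylcholine membranes allow easier folding, but much of that can bypass BAM. For someone studying how chaperones deliver OmpT, the low background of your present lipid is an advantage. The extract does not reproduce the asymmetric outer membrane, but this comparison does not require it to.

Finally, consider whether the test resembles the intended use. Some complexes probably face inward and some may be inactive, yet the measured rate already includes those losses. You are testing thawed aliquots, so freezing damage is included too, and agreement among three supports consistent filling. Most importantly, the customer will use the same substrate in the same kind of chaperone-assisted reaction, so you are extrapolating very little.

If you get that result, ship the batch in E. coli polar lipid without reformulating. It would be strong evidence that the thawed material supports BAM-dependent OmpT folding with low background, and I would be confident that it suits the customer's experiment.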